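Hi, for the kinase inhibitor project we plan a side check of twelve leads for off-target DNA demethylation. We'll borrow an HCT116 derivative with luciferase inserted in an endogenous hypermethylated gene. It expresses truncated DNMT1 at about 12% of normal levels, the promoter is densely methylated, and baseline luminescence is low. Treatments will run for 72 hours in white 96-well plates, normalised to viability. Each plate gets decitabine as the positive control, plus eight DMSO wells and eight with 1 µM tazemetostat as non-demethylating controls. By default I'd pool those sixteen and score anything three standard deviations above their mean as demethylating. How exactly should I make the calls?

Pooling the sixteen wells only works if both sets sample the same baseline, so we need to ask what tazemetostat does to this reporter. It inhibits EZH2 and does not directly demethylate DNA, but luciferase reports transcription. At a densely methylated promoter in ordinary HCT116, we might expect EZH2 inhibition alone to do little. Here DNMT1 is truncated and scarce, and when methylation maintenance is weakened, silencing can lean more heavily on Polycomb. Dense methylation and low baseline light tell us the gene is off without telling us what keeps it off. Tazemetostat could therefore raise the signal.

Let's see what that would cost. If, for illustration, DMSO reads 1 and tazemetostat reads 5, the pooled mean is 3 and the standard deviation is about 2, even with no well noise. Our cutoff becomes roughly 9, and we miss a lead giving a clean sixfold induction. If tazemetostat is inert, leaving it out costs us only some precision.

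The other risks are more manageable. Decitabine shows whether 72 hours allows a response, and viability normalisation handles moderate cell loss. A lead that kills or arrests the cells remains uninformative at that dose, since passive demethylation needs replication. With only twelve leads, requiring a hit to repeat should remove most chance calls.

So we set each plate's threshold at the mean plus three standard deviations of the eight DMSO wells alone, using viability-normalised values, with decitabine clearly above it. We report tazemetostat separately as an indicator of sensitivity to chromatin derepression. Leads that reproducibly cross the threshold are reporter reactivators, and we call them demethylating only if bisulfite sequencing shows methylation loss at the promoter. Pooling the controls carries a real risk of hiding the activity we are checking for.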